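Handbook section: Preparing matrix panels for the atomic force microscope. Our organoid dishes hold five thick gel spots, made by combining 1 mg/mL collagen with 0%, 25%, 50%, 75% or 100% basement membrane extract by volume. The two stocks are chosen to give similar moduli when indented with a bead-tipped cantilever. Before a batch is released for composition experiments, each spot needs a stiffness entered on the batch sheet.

A protein network loses stiffness faster than it loses concentration, whichever instrument probes it. Collagen at half strength is roughly four to eight times softer, and diluted extract may fail to replace its lost connections. Expect the 25% spot to hold its stiffness and the 50% and 75% spots to be softer than either stock.

1. Record final collagen concentrations of 0.75, 0.50 and 0.25 mg/mL, because mixing ratios hide how sparse the network becomes.
2. Indent three independent preparations of every spot with one extract lot, probe and speed, because the end spots cannot stand in for the others.
3. Compare each modulus with Ec(1−f)² + Ee·f², where Ec and Ee are the pure moduli and f is the extract fraction. This unvalidated estimate represents dilution alone, so lower readings hint at interference and higher ones at reinforcement.
4. Image the blends by confocal reflection beside equally buffer-diluted collagen, to see whether extract further reduces branching.
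5. Flag softened spots, because organoids there experience changed mechanics as well as changed ligands.
6. Repeat with each new lot, because the expected pattern has little replication and may shift.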